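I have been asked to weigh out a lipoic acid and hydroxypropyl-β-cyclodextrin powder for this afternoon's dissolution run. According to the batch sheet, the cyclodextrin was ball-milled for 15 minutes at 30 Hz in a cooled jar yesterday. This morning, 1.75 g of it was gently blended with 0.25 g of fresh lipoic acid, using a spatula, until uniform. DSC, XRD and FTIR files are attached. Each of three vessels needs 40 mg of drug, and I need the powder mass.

Ordinarily I would divide the dose by the recipe's drug fraction, which fails if processing has destroyed some drug. That can happen when lipoic acid is milled with cyclodextrin, probably through heat and shear at ball impacts, and the scans can still look convincing. Such a powder needs an HPLC assay first. Here, though, only the cyclodextrin went through the mill, and the drug was stirred in a day later. Nominal loading will do. It is 0.25/2.00, or 12.5%, so I will weigh 320 mg per vessel.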